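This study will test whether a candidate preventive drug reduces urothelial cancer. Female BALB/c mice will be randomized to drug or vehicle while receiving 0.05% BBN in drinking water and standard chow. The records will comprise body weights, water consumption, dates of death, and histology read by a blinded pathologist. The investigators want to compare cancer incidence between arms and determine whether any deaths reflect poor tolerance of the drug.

BALB/c females on this regimen develop cancer mainly in the renal pelvis and ureter. Close to nine tenths of evaluable vehicle mice should be affected by 17–20 weeks, whereas bladder cancer is expected in no more than about one fifth. Scoring only bladders would miss most disease and could lead us to blame cancer deaths on toxicity.

1. The primary outcome will be upper tract urothelial carcinoma. Bladder cancer will be reported separately. Any study aimed specifically at bladder prevention will use C57BL/6 males.

2. Every mouse, including any found dead, will have both kidneys, both ureters in full, and the bladder collected. Pelves and ureters will be sectioned even when grossly normal, and on both sides because disease is often unilateral. Mice never given BBN will supply normal tissue, since the opposite side also sustains DNA damage.

3. Necropsy will be scheduled near week 17, with enrollment allowing for the loss of roughly a third. Weight, posture, and hematuria will be followed from the first month, because invasion can begin within about two months.

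4. Wasting and death will be provisionally attributed to upper tract carcinoma. Retaining that attribution will require invasive tumor on histology and normal water intake. Otherwise, other causes, including the drug, will be investigated. Obstruction and renal failure will be treated as unproven mechanisms.

5. Both arms will eat the same documented chow. Purified feed will not be substituted for drug delivery, because changing the diet can shift tumors away from the upper tract and mimic protection. The responsible ingredient is unknown.

6. Incidence per arm will be (left-positive + right-positive − bilateral) divided by mice examined. Bounds will add unexamined deaths to the denominator, counting them first as all negative and then as all positive.

The expected rates have a narrow evidence base, and the cause of early deaths is largely inferred. A pilot using our supplier, chow, and dose will check site and timing before enrollment.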